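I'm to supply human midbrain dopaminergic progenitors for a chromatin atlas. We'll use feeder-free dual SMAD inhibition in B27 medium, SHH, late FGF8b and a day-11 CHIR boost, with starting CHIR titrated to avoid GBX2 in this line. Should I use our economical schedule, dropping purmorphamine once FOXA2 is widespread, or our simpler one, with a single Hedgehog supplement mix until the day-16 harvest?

Hindbrain drift is the usual fear, but the CHIR titration addresses that. What bothers me is letting an early milestone declare the job finished, since it can look fine while a harder requirement goes unmet. A simulation model of urea can give acceptable crystal dimensions after energy minimisation, yet lose all crystalline order at room temperature.

FOXA2 is my easy test, and EN1 the harder one. I could end up publishing incompletely patterned cells as a midbrain reference.

For unknown reasons, continuing purmorphamine after FOXA2 has spread can markedly increase EN1-positive cells without shifting FOXA2, LMX1A or OTX2 percentages. I'll take the second schedule, with 2 µM purmorphamine and 100 ng/mL SHH on days 1–16. Since the evidence is thin, three pilot differentiations will include wells differing only in early purmorphamine withdrawal, and I'll confirm the choice by day-16 EN1/LMX1A counts, with FOXA2 and OTX2 preserved.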